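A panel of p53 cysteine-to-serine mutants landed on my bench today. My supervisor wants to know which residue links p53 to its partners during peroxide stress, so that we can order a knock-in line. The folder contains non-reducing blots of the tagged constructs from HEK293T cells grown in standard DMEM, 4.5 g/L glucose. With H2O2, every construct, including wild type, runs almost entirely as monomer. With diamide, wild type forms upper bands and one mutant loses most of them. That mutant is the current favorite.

Picking the favorite now would assign a peroxide function to a residue on diamide evidence alone. Wild type has no peroxide signal for a mutant to lose. Cancelling the project would be premature too, because high-glucose culture can hide these complexes. The likely reason is that glucose feeds NADPH production and hence disulfide removal. Moving cells into PBS just for treatment won't fix that, so I must lower glucose during both growth and exposure.

1. I'll establish cultures in DMEM containing 1 g/L glucose, 10% fetal bovine serum and 2 mm glutamine (2 millimolar). Adaptation time is unsettled, so I'll compare overnight with several days using wild type.
2. I'll maintain 4.5 g/L cultures beside them. Untreated dishes in both media will expose any oxidation from glucose limitation alone.
3. I'll titrate H2O2 in each culture's own medium and harvest early. My positive control will be 200 µM diamide at 15 minutes, since its complexes mostly clear within an hour.
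4. Before lysis, I'll apply 100 mM N-ethylmaleimide in PBS for five minutes at 37°C. The lysis buffer will contain 100 mM iodoacetamide.
5. I'll immunoprecipitate p53 and run every eluate with and without reductant, scoring distinct high-mass bands that collapse to monomer.
6. If only diamide works, I'll check peroxide delivery by phospho-CHK2, then try glucose oxidase, expecting a weaker signal. Auranofin is another way to reveal complexes, though its pattern differs from diamide's.
7. Once wild type responds reproducibly to peroxide, I'll rerun the mutants under that condition, comparing complexes relative to recovered p53.

The glucose effect has only modest support, from overexpressed p53 in this one line, and its mechanism is unproven. My recommendation will therefore include the result in both media, with concentrations stated. The knock-in order waits until a mutant loses a peroxide band that wild type clearly has.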